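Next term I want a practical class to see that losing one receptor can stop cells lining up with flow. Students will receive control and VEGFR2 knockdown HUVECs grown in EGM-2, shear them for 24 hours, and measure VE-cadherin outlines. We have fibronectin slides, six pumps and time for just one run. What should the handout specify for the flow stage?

A demonstration depends on reproducing the conditions in which an effect appears. Details left unspecified get filled in with whatever is handy, and some can determine whether a protein is needed at all. Here the handy choice is EBM-2, your growth medium's base, which could send everyone home believing VEGFR2 is irrelevant.

In EBM-2 with 2% serum, flow phosphorylates the receptor, but knockdown spares alignment and elongation. In M199, even unsupplemented, it impairs both. The difference is unexplained and the evidence limited, so rehearse once.

Specify 100,000 cells/cm², grown for 48 hours in EGM-2, with Tie-2 knockdown as a positive control that works in either base, though it may shed a few cells. Have students change to M199 with 2% serum and antibiotics, wait four hours, and shear in that medium at 15 dyn/cm².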